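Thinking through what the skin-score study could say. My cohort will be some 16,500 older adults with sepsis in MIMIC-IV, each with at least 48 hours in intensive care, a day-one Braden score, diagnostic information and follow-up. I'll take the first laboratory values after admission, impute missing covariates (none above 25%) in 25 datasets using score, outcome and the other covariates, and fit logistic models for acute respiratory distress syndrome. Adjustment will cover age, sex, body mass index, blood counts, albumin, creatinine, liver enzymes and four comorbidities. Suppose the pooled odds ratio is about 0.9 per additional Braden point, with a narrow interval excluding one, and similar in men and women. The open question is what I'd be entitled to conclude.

The Braden scale adds up ratings of sensory perception, moisture, activity, mobility, nutrition, and friction and shear. It runs from 6 to 23, with lower scores marking greater vulnerability. Although designed for pressure injury, in intensive care it also reflects frailty, sedation and how ill someone is. My logistic model compares the odds of ARDS across scores at fixed covariate values. Multiple imputation fills each covariate gap with plausible draws based on the observed data, and pooling the 25 fits carries that uncertainty into the interval.

Could the imputation have created the association? The score and outcome are observed for everyone, so only the adjustment variables are being filled in. Including both in the imputation model is the correct way to preserve their relationships with those variables. No covariate is more than a quarter missing, and 25 datasets is reasonable for that amount. To manufacture this result, the missing values would have to differ sharply from their predictions, in a covariate strongly tied to both score and ARDS. Some departure is likely for selectively ordered tests such as albumin, but with at least three quarters of the values observed, it should only nudge the coefficient. I can let that concern go.

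An odds ratio of 0.9 means about 10% lower odds of ARDS per additional point. Taking the trend as linear on the log-odds scale, a patient scoring three points lower has roughly 37% higher odds, and one scoring five points lower has roughly 70% higher odds.

I'd be entitled to conclude that, among older adults with sepsis who spend at least 48 hours in intensive care, a lower day-one Braden score is associated with higher odds of ARDS after adjustment for the listed covariates, similarly in men and women. I'll report it as a bedside marker associated with ARDS, without implying that raising the score would protect the lungs.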